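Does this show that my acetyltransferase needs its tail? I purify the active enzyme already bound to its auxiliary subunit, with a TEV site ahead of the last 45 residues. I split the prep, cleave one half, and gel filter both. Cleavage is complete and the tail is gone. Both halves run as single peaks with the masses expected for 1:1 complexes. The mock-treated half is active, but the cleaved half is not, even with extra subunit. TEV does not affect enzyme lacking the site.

Your data come from an enzyme that folded and assembled at full length, and lost its tail only once the subunit was in place. That order of events makes the ordinary reading the right one.

An inactive truncation deserves suspicion when it was expressed alone and given its partner afterwards. The partner may be needed to cover a sticky surface from the start, so the protein can end up inactive yet able to bind, even though the full-length control reconstitutes nicely. The remedy in that situation is to co-express the truncation with its partner.

Your shortened enzyme never spent time alone. It came from a working complex, kept its subunit, and shows no aggregation, so you have no need to reclone it for that reason.

Go ahead and measure initial rates at equal enzyme concentration with saturating subunit. Divide the cleaved rate by the mock-treated rate, repeat with independent preps, and state your detection limit. You can conclude that the assembled complex needs its attached tail for activity under these conditions. Raising the substrate concentration may help show whether the defect involves substrate binding.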